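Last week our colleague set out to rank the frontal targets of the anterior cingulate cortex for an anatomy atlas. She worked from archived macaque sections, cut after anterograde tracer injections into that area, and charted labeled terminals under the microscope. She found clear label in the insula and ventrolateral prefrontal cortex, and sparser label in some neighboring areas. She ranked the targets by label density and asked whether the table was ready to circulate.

Her approach is sound. These particular projections are often underestimated in human diffusion tractography, where an algorithm chooses each step from a local distribution of fiber orientations. Large bundles running front to back through deep frontal white matter can dominate that distribution and draw streamlines away from the lateral route. With such data, a reviewer might suggest dividing the directional amplitudes in the crossing region by their standard deviations across subjects, then tracking again.

Her measurements come from tracer in tissue sections. The tracer travels inside the axons that took it up, and it stays with them however large the bundles they cross. No algorithm chose a direction, and there are no orientation amplitudes to adjust. The sparse label therefore cannot be blamed on diverted streamlines.

She should finish with the ordinary histological checks, confirming that the injections stayed within the intended cortex, that terminals were distinguished from passing fibers, and that sections were sampled evenly. She can then circulate the ranking as it stands, noting the species and injection sites.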